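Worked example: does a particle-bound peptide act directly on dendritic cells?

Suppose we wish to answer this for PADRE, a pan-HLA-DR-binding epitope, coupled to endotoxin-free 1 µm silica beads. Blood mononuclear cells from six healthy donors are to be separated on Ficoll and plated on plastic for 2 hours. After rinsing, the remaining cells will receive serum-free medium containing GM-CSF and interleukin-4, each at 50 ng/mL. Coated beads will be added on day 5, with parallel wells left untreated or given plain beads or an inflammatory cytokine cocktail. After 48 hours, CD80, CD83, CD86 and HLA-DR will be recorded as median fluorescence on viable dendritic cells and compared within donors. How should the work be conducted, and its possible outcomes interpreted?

Plastic adherence enriches monocytes, which GM-CSF and interleukin-4 turn into immature dendritic cells. These engulf 1 µm beads readily and, given a maturation signal, raise all four markers. PADRE binds HLA-DR for presentation to CD4 T cells, which is not in itself a maturation signal.

Some lymphocytes survive the rinsing, so could T cells recognise PADRE and activate the dendritic cells indirectly? PADRE is an artificial sequence, and responsive cells in unimmunised donors are rare, very roughly one in ten thousand to one in a million CD4 cells. A well retaining a few tens of thousands would contain between none and a handful, and 48 hours allows almost no expansion. They might stimulate their neighbours, but shifting a median requires a substantial share of the dendritic cells to respond. The adherent preparation is therefore adequate.

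Conduct the work as planned, matching coated and plain beads for number per cell. Gate on viable, single, large CD11c-positive cells, keep instrument settings constant, and compare coated with plain beads as six paired observations.

If the cocktail fails to raise the markers, a negative result is uninformative. If the cocktail works and neither bead does, the bound peptide has no detectable effect at that dose. Equal rises with both beads point to the carrier. A consistent rise with coated beads above plain beads supports a direct effect of the PADRE coating on dendritic cells.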